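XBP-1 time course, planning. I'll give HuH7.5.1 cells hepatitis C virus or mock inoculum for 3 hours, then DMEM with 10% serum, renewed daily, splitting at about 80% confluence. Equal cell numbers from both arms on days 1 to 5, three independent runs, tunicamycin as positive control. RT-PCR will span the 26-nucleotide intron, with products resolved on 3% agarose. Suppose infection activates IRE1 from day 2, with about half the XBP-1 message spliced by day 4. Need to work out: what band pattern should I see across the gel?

Mock lanes should show the unspliced band on all five days, with at most a trace of spliced product. Infected lanes should match mock on day 1, gain a second band 26 bp shorter from day 2, and show two bands of roughly equal intensity by day 4. Day 5 depends on whether activation persists. Tunicamycin should give mostly or entirely the lower band.

Active IRE1 removes the intron, so the same primers give two product sizes, which 3% agarose can separate if the amplicon is short. Where both forms are plentiful, their strands can cross-anneal, so a slower heteroduplex band may also appear just above the unspliced one.

Could five days in culture cause splicing by itself? That would take appreciable starvation or crowding, which daily medium changes and splitting at 80% should prevent. The mock cells also spend the same time in culture, so any background would appear in their lanes. A lower band that strengthens only in the infected lanes can be attributed to infection.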